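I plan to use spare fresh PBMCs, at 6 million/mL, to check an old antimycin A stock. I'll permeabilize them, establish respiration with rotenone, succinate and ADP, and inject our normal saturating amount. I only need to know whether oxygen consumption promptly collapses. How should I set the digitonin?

Setting a detergent by the largest signal can compromise what you measure afterwards, and PBMCs are a known example. Their succinate and ADP titration has two phases, and the peak dose somehow pushes uncoupled capacity below ADP-stimulated capacity. Anyone reporting those values needs a dose from full runs in which both are high and nearly equal.

For that error to matter, though, the answer must depend on the size of a capacity. Yours depends on whether an ongoing rate disappears in the same chamber. Even somewhat overdosed cells pass electrons from succinate through complex III, so active antimycin will stop them and inactive antimycin won't.

Just titrate digitonin in the ordinary way until respiration is at its highest, let the trace steady, and inject your stock.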